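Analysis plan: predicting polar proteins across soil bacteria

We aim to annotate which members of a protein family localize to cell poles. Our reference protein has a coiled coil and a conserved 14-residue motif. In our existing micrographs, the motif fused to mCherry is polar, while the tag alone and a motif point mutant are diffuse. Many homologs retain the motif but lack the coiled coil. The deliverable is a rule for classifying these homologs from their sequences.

Foci from an mCherry fusion can reflect the fragment and the tag acting together, because mCherry appears to self-associate weakly in bacteria. Our diffuse controls establish only that the motif is necessary. If the tag replaced the coiled coil, a motif-only rule could misclassify homologs that cannot pair. The evidence for such replacement is narrow, so we will test it before annotating.

We will attach the motif to monomeric superfolder GFP (V206R) and to the dimer-promoting variants V206A and N149Y, keeping the linker and tagged end constant. Free tags and a full-length V206R fusion will serve as controls. At comparable levels of intact protein, we will measure the proportion of fluorescent cells with foci, using about 100 cells from each of three cultures.

If the V206R fusion localizes, the motif alone will qualify a homolog as a candidate. If only the dimerizing fusions localize and the free tags are diffuse, we will also require a plausible oligomerization domain and mark other homologs as uncertain. If localization occurs only with mCherry, its cause is unknown, and we will base no rule on it.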